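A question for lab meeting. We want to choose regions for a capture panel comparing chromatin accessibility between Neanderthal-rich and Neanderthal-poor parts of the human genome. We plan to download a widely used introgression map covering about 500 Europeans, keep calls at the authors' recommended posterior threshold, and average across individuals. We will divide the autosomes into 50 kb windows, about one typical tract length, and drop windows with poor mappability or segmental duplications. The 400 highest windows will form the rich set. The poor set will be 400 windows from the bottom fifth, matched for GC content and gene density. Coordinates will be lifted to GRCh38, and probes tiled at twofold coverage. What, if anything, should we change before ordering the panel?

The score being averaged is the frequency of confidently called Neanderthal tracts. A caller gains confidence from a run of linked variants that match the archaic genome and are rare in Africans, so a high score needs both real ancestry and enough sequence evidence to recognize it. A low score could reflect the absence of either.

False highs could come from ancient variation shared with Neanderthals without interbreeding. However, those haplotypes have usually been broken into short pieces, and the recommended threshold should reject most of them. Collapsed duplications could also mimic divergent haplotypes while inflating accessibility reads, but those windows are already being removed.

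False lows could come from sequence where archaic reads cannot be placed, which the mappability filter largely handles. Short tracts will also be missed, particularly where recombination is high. Would having 500 people rescue those tracts? It would only if the misses were independent. A short haplotype with few diagnostic variants is equally hard to recognize in every carrier, so its average can stay near zero however many genomes are added. The ranking may therefore partly measure detectability, which depends on recombination and on the chosen threshold. Matching covariates cannot correct a window that has the wrong label.

Nothing in the design tells me how often this happens. It appears from limited empirical testing, rather than from deduction, that methods correlate only weakly at around 50 kb and become consistent over several megabases. Overlaying maps from other callers would show how many of your candidates hold up.

I would not order from this single ranking. Obtain two more maps made by different methods, and admit a window only if it is consistently high or consistently low across all three and across posterior thresholds, accepting fewer than 400 per set if necessary. As one precaution, add recombination rate to the matching, since callers can share that bias. I am confident that this improves the labels, though agreement cannot guarantee that every window is correct.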